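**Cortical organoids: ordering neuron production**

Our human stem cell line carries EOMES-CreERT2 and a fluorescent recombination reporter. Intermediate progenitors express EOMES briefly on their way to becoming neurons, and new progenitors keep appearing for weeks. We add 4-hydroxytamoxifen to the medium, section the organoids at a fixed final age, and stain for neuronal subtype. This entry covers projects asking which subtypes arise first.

1. Quantify CreERT2 staining per progenitor across ages under identical conditions. If it rises, lingering drug may label later neurons best, even after early treatment. This needs checking in each line.
2. Start treatment progressively later in parallel cultures, because cells that have finished expressing Cre escape labelling.
3. Divide labelled by total neurons for each subtype. Assign the earliest origin to the subtype whose label disappears first, since peak coverage also reflects driver strength.
4. To mark that subtype selectively, find a driver that later subtypes lack. Treating before expression begins may merely give sparse labelling.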